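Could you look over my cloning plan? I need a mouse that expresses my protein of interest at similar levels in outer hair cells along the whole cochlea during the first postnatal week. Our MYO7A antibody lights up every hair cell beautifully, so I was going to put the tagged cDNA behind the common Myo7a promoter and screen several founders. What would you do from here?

Picking a promoter from antibody staining is common, but your antibody pools isoforms, while this fragment reports only the canonical one. Expect bright inner hair cells, faint apical outer hair cells and blank basal ones, which probably use another transcription start. Extra founders are unlikely to change that, so swap the promoter. Try CAG, a loxP-flanked stop, your cDNA and polyA, with Atoh1-Cre for early activation. Then verify coverage at your working age, imaging every turn identically and scoring outer hair cells separately for percentage positive and tag intensity divided by MYO6.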